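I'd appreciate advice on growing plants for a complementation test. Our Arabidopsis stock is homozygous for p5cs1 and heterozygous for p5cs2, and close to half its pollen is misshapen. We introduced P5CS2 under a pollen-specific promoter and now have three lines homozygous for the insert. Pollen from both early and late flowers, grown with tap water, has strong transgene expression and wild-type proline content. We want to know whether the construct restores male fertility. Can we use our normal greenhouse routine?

Your normal routine is suitable. Special treatment becomes useful when P5CS is driven by 35S and shuts down around flowering, leaving the flowers as short of proline as the mutant's. Twice-weekly 100 mM NaCl can then make the lines testable again. You are using a pollen promoter, and your pollen retains both expression and proline into late flowering, so you have no reason to salt these plants.

1. Grow the three lines, the untransformed stock and wild type together, well watered and in randomized positions.
2. Collect freshly opened flowers from several plants per line, and score misshapen grains without knowing the genotype. Full rescue should leave very few.
3. Emasculate wild-type buds and pollinate them from each line and from the untransformed stock. Leave some unpollinated to check for accidental selfing.
4. Genotype the progeny for the mutant p5cs2 allele, using an assay that the transgene cannot confuse.
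5. Divide carriers by total progeny, and report a confidence interval for each line. Expect almost no carriers without rescue and about half with full rescue.

Success would show that proline synthesis within the pollen is sufficient for fertility.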